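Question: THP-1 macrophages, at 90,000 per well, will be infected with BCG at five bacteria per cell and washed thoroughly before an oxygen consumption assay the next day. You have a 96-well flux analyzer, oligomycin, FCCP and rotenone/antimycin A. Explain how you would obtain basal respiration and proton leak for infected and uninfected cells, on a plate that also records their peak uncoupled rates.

Model answer: Bacterial respiration is a minor concern, since at this dose the bacilli left after washing use little oxygen compared with their hosts.

More important is that both parameters require a background that can only be read afterward. Whenever a step in between alters a background, the late value misrepresents the early one. Here that step is uncoupling. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can lift consumption above baseline, probably through an oxidative burst. Subtracting this exaggerates suppression by infection and can make both parameters negative.

The non-mitochondrial rate must therefore come from matched wells without FCCP. I would divide each condition into two sets of six or more wells. One receives oligomycin, FCCP and rotenone/antimycin A, and the other receives oligomycin, vehicle and rotenone/antimycin A at the same times. For each condition, I would average the final minima of the vehicle set. Subtracting this from the last baseline reading gives basal respiration, and subtracting it from the oligomycin minimum gives leak.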